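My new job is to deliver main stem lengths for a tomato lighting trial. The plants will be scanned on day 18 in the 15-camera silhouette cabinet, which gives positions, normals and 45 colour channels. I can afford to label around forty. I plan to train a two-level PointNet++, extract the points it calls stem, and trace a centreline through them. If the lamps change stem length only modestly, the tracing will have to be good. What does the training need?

Above all, I need to search training jitter out to 4-11% of plant height and pick the level by validation F1. My centrelines depend on the stem labels, since missed points can cut a trace short and mislabelled stalks can lead it sideways.

Left to my eye, I'd choose something resembling sensor noise. For this network on small sets of young tomatoes, though, anything up to 1% of height is nearly useless. The heavy range buys about 0.15 in stem and leaf stalk F1 over unaugmented training. Most organs are unrecognisable from their positions by 5%, so a preview would talk me out of the settings I need.

Here is my order of work.

1. I'll divide the labelled plants into training, validation and test groups, so that choosing a setting doesn't flatter my final score.
2. I'll centre each cloud and scale its height from 0 to 1, saving the scale factor to recover millimetres later.
3. I'll add independent Gaussian noise to x, y and z for every training point, keeping its colour, normal and label. The clouds I score or measure get no noise.
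4. I'll queue σ = 0.08 first, then complete the grid of 0, 0.005, 0.01 to 0.09 in steps of 0.01, and 0.11.
5. I'll train five times per setting and average validation stem F1. I expect a broad plateau from about 0.04, so reaching it matters more than finding its exact peak.
6. I'll also try a fresh point subsample every batch and, separately, rotation about the vertical axis. Each alone gives roughly two thirds of the heavy jitter gain. Whether jitter adds much on top of them is unsettled.

I'll take the validation winner, score it once on the test plants, and run it on the clean trial scans. Then I'll trace the predicted stems in their original millimetre coordinates.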